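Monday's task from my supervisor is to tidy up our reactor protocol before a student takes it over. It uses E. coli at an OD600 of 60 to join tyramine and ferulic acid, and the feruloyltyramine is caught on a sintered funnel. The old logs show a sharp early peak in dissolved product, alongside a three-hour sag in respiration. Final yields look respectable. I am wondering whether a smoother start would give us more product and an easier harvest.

That peak tempts me to prescribe seed crystals. They would flatten it, but a prettier curve would buy me little. The cells would still sag, even if they rebounded better, the titer would probably stay put, and the funnel could block. Recycling crude cake carries the same risk.

So my protocol will say to add no solid and wait for spontaneous precipitation. I will keep pH 7, 22–28 °C and roughly 5 mM/h ferulic acid, with tyramine in 10% excess. I will mark a peak near 2 mM and a few hours of halved respiration as normal. Only a persistent slump with substrate building up warrants action, meaning slower feeding early or harvesting late.

The student should put the broth through the 16–40 µm funnel straight away, then rinse with 2% HCl and dry. A long weekend in the cold room could spoil the filtration.

I should admit that support for avoiding seeds is slim. If plain runs start failing, we can time a seeded filtration beside an unseeded one and weigh both cakes.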